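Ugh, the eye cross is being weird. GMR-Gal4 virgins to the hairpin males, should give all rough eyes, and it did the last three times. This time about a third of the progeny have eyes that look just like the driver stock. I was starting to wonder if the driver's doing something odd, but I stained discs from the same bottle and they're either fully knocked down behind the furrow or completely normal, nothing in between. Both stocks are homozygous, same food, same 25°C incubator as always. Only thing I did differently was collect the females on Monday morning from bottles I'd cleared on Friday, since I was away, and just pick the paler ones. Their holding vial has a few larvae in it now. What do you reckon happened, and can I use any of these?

Some of your females had already mated with their brothers. Larvae in the holding vial confirm it, and paleness isn't reliable after a weekend. Those matings gave GMR-Gal4 offspring with no hairpin, hence the driver-like eyes and all-or-nothing discs. Your driver is fine.

The clearly rough flies and knocked-down discs are real cross progeny, so they're fine for pilot work. For anything quantitative, reset, since selecting by phenotype biases the result:

1. Clear bottles completely and collect within 8 hours at 25°C, or 16 hours at 18°C.
2. Hold females for three or four days, and discard any vial with larvae. Eggs alone are fine.
3. Cross to fresh hairpin males.

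Next time you're away, put dark pupae in individual vials and use the females that emerge.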